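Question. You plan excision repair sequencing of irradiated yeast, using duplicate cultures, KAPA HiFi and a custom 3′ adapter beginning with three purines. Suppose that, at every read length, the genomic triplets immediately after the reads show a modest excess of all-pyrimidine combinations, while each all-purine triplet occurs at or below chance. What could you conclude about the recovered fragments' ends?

Model answer. The pattern follows enzymatic processing, which can introduce features later ascribed to the sample. Restoring metals to the protein SOD1, for example, can apparently oxidize it as well.

KAPA HiFi can amplify adapterless fragments, probably by mispriming on insert bases matching the adapter's start. Trimming them shifts ends toward the lesion and enriches that same triplet downstream, especially after short reads. Such enrichment would justify discarding matching reads.

Here the false motif would have to be three purines, and no such triplet is enriched at any length. Keep the reads unfiltered, and report that the recovered fragments show a modest preference for ending before pyrimidines.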